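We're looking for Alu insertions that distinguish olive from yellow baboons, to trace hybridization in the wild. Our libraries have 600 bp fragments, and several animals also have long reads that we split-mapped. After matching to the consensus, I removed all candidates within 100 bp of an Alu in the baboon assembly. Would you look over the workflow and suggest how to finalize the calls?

I would sort the calls by evidence. Where pairs are the sole support, require a full fragment length of clearance from assembly Alus, using your library's upper size range. Outlying fragments can fake insertions far beyond 100 bp. Calls anchored uniquely by long split reads can skip this requirement.

Then clear 200 bp around every 7SLRNA annotation, for all evidence types. This ancestral sequence attracts Alu matches but is missing from Alu tracks.

These cutoffs are borrowed from limited human work. Check that baboon call density levels off past them, and amplify some retained sites beside Alus.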